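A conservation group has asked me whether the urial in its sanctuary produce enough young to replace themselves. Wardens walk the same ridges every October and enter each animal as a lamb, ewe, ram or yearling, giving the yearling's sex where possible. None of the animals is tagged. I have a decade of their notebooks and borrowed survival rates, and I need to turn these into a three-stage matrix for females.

I could divide lambs by ewes and give that rate to the breeders, but I might manufacture a decline that way. Young urial of either sex can be taken for grown ewes, and I can't know how often that happened on any one walk. The resulting error could cost a few points of annual growth. I need a total that survives the confusion, and a model that multiplies by that same total.

1. I'll compare recorded yearling females with 0.5 × the previous October's lambs × their survival, wherever coverage was similar. Frequent blanks or deficits would point to yearlings entered as ewes. Matching male and female tallies wouldn't clear the records, because both are affected. This check is circumstantial, so I won't claim an exact error rate.

2. For every October, I'll add ewes and all yearlings, whether male, female or unsexed, and divide lambs by that sum to get R.

3. I'll model female lambs as 0.5 × R × (A + 2Y), taking adult females A and yearling females Y from the same October as the lambs. Half the lambs are female, hence 0.5. It feels odd to count nonbreeders twice, but my denominator holds both yearling sexes and my model holds one. Pooling without this step would still lose lambs.

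4. Ordering the stages as lamb, yearling and adult, with survivals SL, SY and SA, I'll enter [R × SL, 0.5 × R × SY, 0.5 × R × SA] across the top. R belongs to the following October, when the current lambs will be yearlings, which is why their entry is the doubled one.

5. I'll verify the bookkeeping on paper. Suppose there are 200 ewes, 40 yearlings split evenly by sex and 108 lambs, so R = 0.45. Then 0.5 × 0.45 × 240 gives the correct 54 female lambs, whereas adults alone give 45.

My report must say that unseen lambs stay uncorrected and that I assume wardens meet both yearling sexes equally. Given independent evidence otherwise, the 2 becomes one plus the yearling male-to-female ratio.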